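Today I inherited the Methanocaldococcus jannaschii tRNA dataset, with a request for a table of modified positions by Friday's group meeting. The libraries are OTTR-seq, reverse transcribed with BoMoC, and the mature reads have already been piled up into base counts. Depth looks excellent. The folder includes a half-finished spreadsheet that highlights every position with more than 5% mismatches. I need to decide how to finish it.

I'll require more than 10% at G/C and more than 5% at A/U, together with Benjamini–Hochberg adjusted p < 0.05 against each base's 75th-percentile rate. The existing highlighting is too generous, because apparently unmodified Gs and Cs often top 5%. I can't lean on the test alone either, since this much depth makes naturally noisy sites significant. Significant positions under their cutoff go on a moderate-confidence sheet, as some may be partially modified. The cutoffs are only empirical, so I'll plot each base's background against them before Friday.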